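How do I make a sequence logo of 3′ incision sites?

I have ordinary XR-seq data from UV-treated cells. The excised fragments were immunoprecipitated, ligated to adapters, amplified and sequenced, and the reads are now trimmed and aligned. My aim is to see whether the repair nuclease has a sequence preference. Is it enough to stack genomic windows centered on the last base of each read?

Best answer: First check that those ends are cuts. KAPA HiFi can amplify fragments that never received a 3′ adapter, because the primer anneals to insert bases resembling the adapter's start. The trimmer deletes those bases. The read still aligns perfectly, but it ends too near the lesion, and your logo displays the deleted bases as a downstream preference.

Fetch the three reference bases beyond each 3′ end, respecting strand. Separately for each read length, calculate the fraction matching your adapter's first three bases. Divide by chance, which is the product of their background frequencies, usually 1–2%. Enrichment that is strongest in short reads suggests mispriming, although it cannot prove it for any single read.

If you see this, discard matching reads at every length. A size cutoff is insufficient because truncated and genuine lengths overlap, and you cannot restore ends whose true positions are unknown. Exclude matching background sites too, or the logo will show an artificial depletion. Distrust any adapter-like motif that remains.

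If there is no enrichment, make your logo without filtering.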